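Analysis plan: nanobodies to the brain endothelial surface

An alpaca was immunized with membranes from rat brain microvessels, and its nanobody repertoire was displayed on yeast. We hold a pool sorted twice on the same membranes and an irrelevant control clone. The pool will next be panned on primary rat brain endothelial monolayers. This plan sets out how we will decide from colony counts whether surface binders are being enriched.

Colonies arise from any yeast retained in a well, whether by cells or by the extracellular matrix they deposit. Microvessel membranes can carry matrix, so matrix binders may dominate our pool and would also beat the irrelevant clone. Collagen alone lacks most of their antigens.

We will therefore subtract on decellularized matrix made by our endothelial cells in every round, beginning with the first. Induced yeast will rock on blocked matrix for two hours at 4°C in PBS with 1% BSA. Unbound yeast and two washes will pass immediately to blocked live cells for two hours, followed by three washes. Both substrates will be scraped and counted, but only cell-bound yeast will be regrown.

Recovery is yeast recovered divided by yeast applied to that substrate. Our primary measure is cell recovery divided by matrix recovery. We will stop when it is well above one and cell recovery clearly exceeds the control's. Because this ratio reflects subtraction and positive selection together, we will not attribute its rise to either alone.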